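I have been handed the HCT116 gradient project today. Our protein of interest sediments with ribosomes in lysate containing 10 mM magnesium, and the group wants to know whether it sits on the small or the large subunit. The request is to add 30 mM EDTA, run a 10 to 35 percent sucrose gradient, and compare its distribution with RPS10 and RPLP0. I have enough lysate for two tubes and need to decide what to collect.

What will tell me where the subunits are? Those antibodies only report where two proteins end up, and chelating magnesium relaxes the rRNA that holds them. I should expect essentially all the RPS10 at the top, separated from 18S rRNA, and RPLP0 divided between the large subunit and a pool without 28S. If our protein also stayed at the top, matching it to RPS10 would have me claiming small-subunit binding in lanes with no small subunits.

So I need RNA from everything. I will run one untreated tube and one treated tube, save all fractions from the loading zone down, and split each between an RNA gel and a western with input. Absorbance and intact 18S and 28S will place the subunits in each tube, since the loosened particles sediment more slowly. This also checks the RPS10 expectation, which rests on slim, qualitative evidence.

If our protein follows one rRNA, that supports association with that subunit. If it moves to the top, I must leave the assignment open, because even a real ribosomal protein can do that.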